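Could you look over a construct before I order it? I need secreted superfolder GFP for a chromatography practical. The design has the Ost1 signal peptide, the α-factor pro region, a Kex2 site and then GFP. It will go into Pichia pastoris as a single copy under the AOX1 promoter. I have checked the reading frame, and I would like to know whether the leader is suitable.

A hasty review would reject your pro region over a problem belonging to another yeast. It mainly helps this GFP by rescuing posttranslational entry into the endoplasmic reticulum, which cotranslational Ost1 makes unnecessary. In wild-type Saccharomyces cerevisiae, adding it increases Vps10-dependent vacuolar loss and lowers yield. Your host is Pichia, where vacuolar GFP is negligible and this hybrid works well, so order it as drawn. Results vary among labs, so immunoblot cells and medium for yield and product size. For other proteins, compare Ost1 alone, the hybrid and the complete α-factor leader.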